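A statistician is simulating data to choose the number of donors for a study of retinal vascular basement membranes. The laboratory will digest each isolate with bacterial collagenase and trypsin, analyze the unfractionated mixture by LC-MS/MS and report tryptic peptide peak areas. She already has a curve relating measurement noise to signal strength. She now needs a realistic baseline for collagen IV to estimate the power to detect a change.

A protein's peak area sums the intensities of its detected peptides, however little sequence they cover. For collagen IV, write A = H + N, where H comes from the helix and N from the NC1 domains.

Collagenase shrinks H by creating ends that a tryptic search misses. NC1 domains resist it and stay in the whole digest, so A ≈ N can remain large. This mechanism is plausible but untested, and it does not fix the size of A.

Define S = 100 × A / M, where M is total matrix area without cellular proteins. The working expectation for retinal vessels is S ≈ 13–21%, making collagen IV a leading component. Each chain has one NC1 domain, and the main trimer contains two α1 chains and one α2, so similar peptide responses imply roughly 2:1 areas.

She should simulate across that range. A nidogen-like baseline would be three- to fivefold too low, potentially exaggerating noise and donor requirements. Because evidence is sparse, she should verify the share and ratio in fully dissolved pilot samples.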